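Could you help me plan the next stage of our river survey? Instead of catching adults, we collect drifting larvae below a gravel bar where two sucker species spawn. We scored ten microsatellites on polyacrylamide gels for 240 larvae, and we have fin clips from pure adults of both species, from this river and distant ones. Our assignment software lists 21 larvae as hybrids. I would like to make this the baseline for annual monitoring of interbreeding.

First establish that any hybrids exist. Separate species can share allele lengths, so with ten loci NewHybrids can mislabel roughly a tenth of pure fish, enough to explain all 21. That figure rests on limited evidence, so measure yours. Simulate pure genotypes from your adults, analyze them with your settings, and multiply the fraction called hybrid by 240. Your count must exceed that expectation beyond its uncertainty. The calls should also survive Structure at K = 2, removal of the references and reanalysis in subsets. Report them as putative until confirmed, ideally with thousands of SNPs.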